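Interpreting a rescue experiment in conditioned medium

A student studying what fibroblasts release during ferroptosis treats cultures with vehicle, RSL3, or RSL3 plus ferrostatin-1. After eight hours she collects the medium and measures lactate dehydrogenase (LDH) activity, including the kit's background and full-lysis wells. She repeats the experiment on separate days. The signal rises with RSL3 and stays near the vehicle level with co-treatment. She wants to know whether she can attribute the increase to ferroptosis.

A three-group rescue can mislead when the inhibitor lowers the measured substance in healthy cultures. This happens with prostaglandins, which living cells synthesize and whose basal release ferrostatin-1 can reduce. Such measurements must be judged against inhibitor alone. Oxylipins can also appear to rise when dying cells stop removing them from the medium.

Here, however, the analyte is LDH. It is an existing cytosolic enzyme that escapes when the plasma membrane fails. Its production does not depend on lipid peroxides, and fibroblasts do not appreciably clear it over a few hours. The three groups are therefore adequate, and the ordinary analysis applies.

1. Check that the readings lie within the linear range of the assay. Dilute and remeasure any that are too high.

2. Subtract the kit's background reading from every sample, since serum contributes some LDH activity.

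3. Calculate percent cytotoxicity as 100 × (sample − vehicle) / (full lysis − vehicle), using wells seeded at the same density on the same day.

4. Average the technical wells, so that each day contributes one value per treatment.

5. Analyze the background-corrected activities by ANOVA with day as a blocking factor. Compare RSL3 with vehicle and co-treatment with RSL3, adjusting for the two comparisons. Report confidence intervals, including one for any remaining gap between co-treatment and vehicle.

6. Confirm under the microscope that the RSL3 cultures have died and that the co-treated monolayers are intact.

If these checks are satisfactory, the student can conclude that RSL3 caused membrane rupture that ferrostatin-1 prevented. A GPX4 inhibitor triggered the damage and a radical-trapping antioxidant blocked it, which is the standard pharmacological evidence for ferroptosis. She can report the return to the vehicle level as a rescue.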